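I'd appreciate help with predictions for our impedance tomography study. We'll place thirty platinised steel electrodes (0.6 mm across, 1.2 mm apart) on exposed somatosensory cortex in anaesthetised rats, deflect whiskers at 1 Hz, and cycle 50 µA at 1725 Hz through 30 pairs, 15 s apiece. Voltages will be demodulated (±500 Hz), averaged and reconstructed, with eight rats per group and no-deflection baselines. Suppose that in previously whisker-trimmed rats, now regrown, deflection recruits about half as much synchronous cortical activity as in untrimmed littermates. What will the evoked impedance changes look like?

Both groups should show a brief fall in impedance over the contralateral barrel cortex, with the change in previously trimmed rats roughly half that in their littermates. Expect it to begin around 7–10 ms after deflection, peak within the next several milliseconds and fade over a few tens of milliseconds. The boundary voltage changes will be tiny, roughly hundredths of a percent up to a tenth, so they will emerge only with averaging.

Active neurons open ion channels, letting a little more current cross their membranes. For such small perturbations, the signal scales approximately with the summed conductance change, so half the synchronous activity gives about half the signal. If fewer neurons respond within the same territory, the image will mainly be fainter. If the territory shrinks, it may also be narrower, making the spatially integrated change the better comparison. Your bandwidth gives about 1–2 ms resolution, enough to follow either response.

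Could the measuring current itself alter the activity? At 50 µA and 1725 Hz, each half-cycle lasts 0.29 ms and delivers roughly 9 nC, or 3 µC/cm² across your electrodes. That is small for stimulation from the cortical surface, and the rapid reversal limits membrane polarisation. Any slight modulation would be shared by both groups, and a steady effect would subtract out against baseline. It should leave the expected ratio of about one to two intact.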